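How much can an outline prove? Plant geminiviruses build their particles from two fused shells, but mutants unable to fuse them still produce shells in pairs. Under the electron microscope, a defective mutant can look normal until someone examines the junctions.

Materials scientists meet the difficulty when sizing pores in gels. Their software measures the distance to the nearest patch of gel, so a droplet stranded inside a pore is treated as a wall and the pore reads too small. In each field, an object meets the visual definition without being the thing intended.

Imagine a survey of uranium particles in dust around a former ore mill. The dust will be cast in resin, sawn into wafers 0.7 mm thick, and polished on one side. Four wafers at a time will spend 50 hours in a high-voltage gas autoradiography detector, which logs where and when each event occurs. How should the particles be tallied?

"A spot above background" is another purely visual definition, and air pockets in the wafer's surface can satisfy it. At thicknesses beyond about 100 µm they can generate weak, nonradioactive hotspots, probably as charge gathers and escapes. Like the droplets, they are trapped in the specimen itself, and like the unfused pairs, they push the tally upward, overstating the mill's legacy.

Being built in, they also pass the test of moving the sample, and energy spectra cannot be trusted to catch them. Where the virologist inspects a junction, the surveyor should inspect a history. Cut each spot's record into 25 two-hour bins. Pockets typically gain strength for 4–10 hours and then hold, whereas dust and electronic discharges wane. Tally the spots that are steady from the outset, and report doubtful ones separately.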